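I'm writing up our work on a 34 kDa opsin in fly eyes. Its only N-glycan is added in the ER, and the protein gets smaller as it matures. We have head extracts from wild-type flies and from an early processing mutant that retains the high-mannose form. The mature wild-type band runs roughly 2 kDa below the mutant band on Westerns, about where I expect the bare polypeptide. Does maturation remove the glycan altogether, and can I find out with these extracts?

Your mutant supplies the two standards you need. The 2 kDa drop alone fits either extensive trimming or complete removal.

1. Denature mutant extract in 1% SDS at room temperature to limit opsin aggregation.
2. Keep one portion untreated, and fully digest others with Endo H or PNGase F, adding nonionic detergent before the latter.
3. Run the digests side by side, with wild-type extract next to PNGase F. Keep the bands light and matched.
4. Look for a repeatable step between the digests. This is the deciding control. The single GlcNAc left by Endo H adds just 0.2 kDa, yet can visibly raise a protein this size. Support for this is narrow, and without a step your gel cannot answer the question.
5. Given a step, wild-type opsin level with the PNGase F band supports complete removal. A slightly higher band suggests a remnant.
6. Digest wild-type extract with PNGase F too. Movement confirms residual glycan, whereas no movement leaves a resistant stub possible.

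Identifying any remnant requires mass spectrometry or NMR.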